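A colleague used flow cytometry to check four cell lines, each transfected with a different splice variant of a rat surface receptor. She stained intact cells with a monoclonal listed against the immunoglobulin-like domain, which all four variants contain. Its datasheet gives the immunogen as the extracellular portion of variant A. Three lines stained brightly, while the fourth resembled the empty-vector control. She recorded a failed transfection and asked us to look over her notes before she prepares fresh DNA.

The fourth line may be expressing its receptor perfectly well. The immunogen covered the whole extracellular portion, so the antibody could bind an alternatively spliced stretch outside the listed domain. A cytometer would then miss any variant lacking that stretch, just as a blot would.

Before repeating anything, she should translate the four inserts, group any identical products, and align them with the full immunogen. She should then mark which variants share each section. A complete match predicts staining, whereas a partial match leaves the question open. A section common to the three bright variants and absent from the fourth is the leading candidate for the epitope.

Next, she should express each variant with an extracellular tag placed after the signal peptide cleavage site, keeping the empty-vector control. She can stain with the monoclonal and an anti-tag antibody from another species in separate colors. Tag-only cells display a receptor that the monoclonal misses, which a verified common-domain antibody should confirm. Because splicing can also alter folding or glycosylation, establishing the binding site requires deletion or peptide competition.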